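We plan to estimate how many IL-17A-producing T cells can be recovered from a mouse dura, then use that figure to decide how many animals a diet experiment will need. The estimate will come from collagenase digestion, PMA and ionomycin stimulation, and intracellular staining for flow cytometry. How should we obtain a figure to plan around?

Recovered producers equal live T cells multiplied by the fraction staining positive, so the preparation must protect both terms. Overall immune viability is substantially better in dura stimulated whole and then digested than in stimulated suspensions, with the order a likely but unproven reason. Yet viability is live/(live + dead), which also rises when dead cells merely disappear. You therefore need absolute numbers. Run both orders on a few matched duras with counting beads. Choose whole stimulation if it yields more live T cells with at least equal IL-17A signal, and plan animal numbers using the chosen preparation.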